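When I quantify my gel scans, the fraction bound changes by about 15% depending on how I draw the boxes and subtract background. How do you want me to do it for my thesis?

Use whole-lane profiles with one fixed rule for every gel, and calculate fraction bound as bound divided by bound plus free within each lane. A 15% swing usually comes from the background or from how the smear between bands is counted.

- Work from the original, unsaturated 16-bit scans in Fiji or the scanner software, without adjusting pixel values.
- Use the same lane width throughout, covering the full band without touching its neighbours.
- Take the baseline from an empty lane or blank gel beside the lanes. Avoid rolling-ball subtraction and background boxes between the bands, since both remove real smear.
- Define the free region from the no-protein lane and count everything above it as bound, because smear is mostly complex that dissociated during the run. Correct for the small apparent bound fraction in that lane.
- Include signal in the wells consistently, but flag lanes with a lot of it and check the fit without them, as it may be aggregate.

Fit each of three independent titrations separately and report the mean apparent Kd and standard deviation. Then reanalyse once with a reasonable alternative, such as loss of free probe, which works well if loading is even. If your conclusions hold, say so in the methods. If a difference disappears, don't claim it. Save the regions you drew and show one annotated gel in the thesis.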